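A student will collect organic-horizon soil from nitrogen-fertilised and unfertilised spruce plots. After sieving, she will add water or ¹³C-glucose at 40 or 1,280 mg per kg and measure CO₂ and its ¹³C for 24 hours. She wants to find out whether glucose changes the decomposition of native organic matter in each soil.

Question 1. What will her gas data miss?

They will miss nitrogen release. The large pulse lowers native respiration by roughly 10–30% while raising gross mineralisation about three- to tenfold, and the fluxes diverge even after fertilisation. The small pulse generally does less, and fertilised soil may then show no respiration drop.

Question 2. What should she add?

She should give every jar equal moisture and ¹⁵NH₄Cl, and extract parallel triplicates at 0, 4 and 24 hours. Provided ammonium stays measurable, gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), with M as ammonium-N per soil mass, E as its ¹⁵N atom% excess and t as time.

Question 3. What may she conclude from opposing fluxes?

My bet is that microbes are digging nitrogen out of organic matter, though I wouldn't rule out their reusing their own. As a first try, I'd report carbon and nitrogen priming separately, each as amended minus control. She should call decomposition neither faster nor slower until she has measured microbial biomass nitrogen and something like protein depolymerisation.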